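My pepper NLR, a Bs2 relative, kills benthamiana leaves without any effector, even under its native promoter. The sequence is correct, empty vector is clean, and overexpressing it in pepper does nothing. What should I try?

Try it in nrc2/3/4 knockout benthamiana, or silence those helpers by VIGS. Bs2 signals through NRCs, and my best guess is that your relative inappropriately activates a benthamiana one. Include a P-loop mutant in wild-type leaves, which should stay green if this is real signalling.

If the knockout survives, add back benthamiana and pepper NRCs individually. A helper that stays quiet with your NLR but kills with its autoactive MHD mutant gives you a usable assay.

If the knockout dies, or all working helpers restore death, your NLR may be detecting a benthamiana protein or missing a pepper regulator. I'd then move to tobacco or pepper itself. Check protein accumulation and a positive cell death control in pepper first, because it agroinfiltrates poorly and your negative could simply mean no expression.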